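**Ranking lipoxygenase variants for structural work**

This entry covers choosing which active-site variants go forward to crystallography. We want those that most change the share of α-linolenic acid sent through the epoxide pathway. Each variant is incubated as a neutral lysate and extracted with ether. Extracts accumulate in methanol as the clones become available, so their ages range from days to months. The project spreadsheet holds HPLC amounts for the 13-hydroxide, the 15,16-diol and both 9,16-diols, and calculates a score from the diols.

1. **Reopen the chromatograms before ranking.** Diols represent only the epoxide that met water. Unlike leukotriene A4, the 15,16-epoxytriene apparently survives incubation and extraction, and methanol gradually converts it into two 9-methoxy-16-hydroxy diastereomers in a 1:1 ratio. A diol score omits this material and may misorder variants.

2. **Locate the pair.** Run reduced methyl esters on silica in hexane with 0.7% isopropanol (210 nm), followed by 5% (270 nm). The pair comes after the 13-hydroxide and any epoxy alcohol, but before the 15,16-diol and then the 9,16-diols.

3. **Confirm identities by GC/MS.** The triene spectra are alike, whereas the trimethylsilyl methyl esters have calculated masses of 410 for adducts and 468 for diols. Hydrogenated samples should give m/z 201 for adducts and 259 for 9,16-diols.

4. **Recalculate in moles.** The epoxide share is (hydrolysis diols + methoxy adducts) divided by total products. Report the adducts as solvent artifacts. Young extracts may still contain uncounted epoxide, while double dioxygenation can inflate the 9,16-diols, so treat this ranking as provisional.

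5. **Repeat the candidates on one schedule.** Minimize acid exposure, remove water, evaporate without heat and analyze promptly. Limit methanol contact during reduction and esterification, and avoid acidic aqueous eluents, since both can open the epoxide.

6. **Store reserves without methanol.** Use about 1 mL of dry acetonitrile at −80°C under argon, in amber glass with PTFE-lined caps. Keep a separate methanol aliquot of each. Equal peaks that grow only there reveal epoxide that the fresh diol score missed, so follow them until they level off before finalizing the choice.

7. **Check before trusting small differences.** Epoxide survival is inferred from the products of a single enzyme system. The surviving fraction and the reaction rate in the freezer are unknown, so no fixed correction factor applies. Compare fresh and stored portions, because the benefit of acetonitrile has not been tested.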